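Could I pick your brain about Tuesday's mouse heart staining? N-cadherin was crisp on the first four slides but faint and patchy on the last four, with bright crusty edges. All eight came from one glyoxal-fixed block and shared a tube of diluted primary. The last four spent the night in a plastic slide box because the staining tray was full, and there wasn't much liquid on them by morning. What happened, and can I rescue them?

The last four almost certainly dried out in the unhumidified box, leaving crusts of salt and antibody and uneven binding. The good slides clear the block and primary. A partial rescue is worth trying:

1. Soak off any coverslips in PBS, then wash three times for 15 minutes in PBS with 0.1% Tween.
2. Reblock for an hour.
3. Cover generously with fresh primary and incubate overnight at 4°C, lying flat in a sealed box with wet towels.
4. Wash, repeat the secondary and remount.

Drying background often persists, so use rescued slides only for localization, away from the edges. For intensity measurements, cut fresh sections and stain them together. A lunchbox with two pipettes as rails makes a good overflow tray.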